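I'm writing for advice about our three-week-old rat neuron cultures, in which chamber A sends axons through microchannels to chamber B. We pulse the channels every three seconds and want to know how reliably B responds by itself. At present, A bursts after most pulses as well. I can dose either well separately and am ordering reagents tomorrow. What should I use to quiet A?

Order CPP and CNQX, and put 50 µM of each in A. They suppress bursts by blocking excitatory synapses, so the channel axons can still carry your stimulus. Tetrodotoxin, the usual choice, may reach those axons even against a flow, making B seem very unreliable while its spontaneous activity stays normal.

Measure evoked responses first, then dose A, leaving B's medium about 2 mm higher. After 20 minutes, deliver the same pulses. Proceed once A has stopped bursting and B responds about as strongly as before.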